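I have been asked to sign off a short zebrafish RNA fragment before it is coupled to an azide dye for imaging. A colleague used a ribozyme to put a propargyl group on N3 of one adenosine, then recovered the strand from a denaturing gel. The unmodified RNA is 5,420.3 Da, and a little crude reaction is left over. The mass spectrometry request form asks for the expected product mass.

I'll enter 5,448.3 Da, a gain of 28. Propargyl alone adds 38, but this sample has been gel-purified. Water opens the N3-alkylated ring (+56), and the resulting formamide then deformylates, leaving an aminoimidazole at +28. Expecting either earlier form could make me reject good material.

I'll submit crude and unmodified RNA alongside it, looking for +38 in the crude and a 10 Da drop after purification. The conversion rate is unknown, so I'll search the leftover crude for all three forms. The alkyne should survive, which I'll confirm by copper-catalysed click with biotin azide and a gel shift.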